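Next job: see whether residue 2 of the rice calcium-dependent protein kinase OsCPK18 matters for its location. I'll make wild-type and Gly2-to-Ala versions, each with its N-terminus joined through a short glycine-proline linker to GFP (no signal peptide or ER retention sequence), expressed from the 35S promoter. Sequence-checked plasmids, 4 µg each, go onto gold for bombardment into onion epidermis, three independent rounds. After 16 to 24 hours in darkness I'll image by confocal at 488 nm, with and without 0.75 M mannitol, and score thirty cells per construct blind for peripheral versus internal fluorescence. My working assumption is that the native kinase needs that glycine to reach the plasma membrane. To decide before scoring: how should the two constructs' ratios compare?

The obvious expectation is a higher peripheral-to-internal ratio for wild type than for G2A. Many calcium-dependent protein kinases are myristoylated on Gly2, often with palmitoylation of a nearby cysteine to secure them at the plasma membrane. Alanine cannot accept the myristate, so the mutant should become soluble.

However, that requires Gly2 to become the very first residue. The initiator methionine is removed, and N-myristoyltransferase attaches the lipid to the glycine's free amino group. I have joined the kinase's N-terminus to GFP, giving GFP-linker-OsCPK18. The glycine now sits roughly 240 residues into the chain, with its amino group in a peptide bond. Neither construct can be myristoylated there, so the wild-type fusion already has the defect that the mutation was meant to introduce.

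If my assumption about the native kinase is right, both fusions should be mainly cytoplasmic, possibly with some nuclear signal. Both may still show a rim, because the onion vacuole presses the cytoplasm against the cell edge. With mannitol, that signal should retract with the protoplast and remain visible in cytoplasmic strands and around the nucleus. Blind scoring over three rounds would only make the lack of a difference reproducible, and I could wrongly conclude that Gly2 is dispensable.

I should rebuild both as OsCPK18-linker-GFP, keeping the native Met-Gly start or its Met-Ala counterpart, and include free GFP and a plasma membrane marker for comparison. In that orientation, my assumption does predict a higher ratio for wild type.

As currently designed, the two constructs should give about the same ratio, whether or not the native kinase needs Gly2. I'll move the tag before bombarding.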